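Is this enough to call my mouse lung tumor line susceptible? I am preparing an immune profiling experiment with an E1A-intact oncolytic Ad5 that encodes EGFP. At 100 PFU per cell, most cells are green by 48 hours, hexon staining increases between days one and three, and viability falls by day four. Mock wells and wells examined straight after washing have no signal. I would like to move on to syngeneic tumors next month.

Yes, keep the line and go ahead. EGFP that appears over time shows that the virus entered and its genome was expressed. Rising hexon shows that infection reached late gene expression, and your washed wells argue against carryover.

Entry needs a closer look when a mouse line stays dark and healthy. An E1A-intact virus can stall after early expression in such cells, so you would blot for E1A before discarding them. Your cells are green, and that blot would not change your decision.

Repeat the infection in independent cultures, confirm that the line grows reliably in its immunocompetent host, and randomize mice with established tumors to treatment and control groups. Vehicle and UV-inactivated virus are useful comparators, along with unarmed vector if yours carries a therapeutic gene. Measure tumor growth and collect tissue for profiling at times fixed in advance.

Keep your description within what you measured. Hexon and cell death do not establish spread, and susceptibility in culture does not guarantee that the tumors will respond.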